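A competitive antibody assay is meant to measure the intact antigen in a vaccine. The preservative thimerosal follows the sample onto the detection plate and weakens the signal, possibly by damaging the reagents. Since weak signal means more antigen here, a preservative-free standard can flatter the vaccine.

Digesting blood plasma with the protease Alcalase meets a related difficulty. Small solutes in the plasma depress measured cleavage, even in dilute runs, and dialysing them away raises it. In both cases, the reading depends on what accompanies the target.

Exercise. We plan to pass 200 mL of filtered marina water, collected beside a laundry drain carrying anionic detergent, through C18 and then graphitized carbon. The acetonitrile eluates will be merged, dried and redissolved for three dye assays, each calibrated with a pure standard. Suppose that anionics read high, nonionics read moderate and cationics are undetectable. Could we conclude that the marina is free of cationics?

Solution. We could not. The plan puts a mixture into reactions calibrated without it, and accompanying substances can silence a target that is present. The anionics correspond to the preservative or the plasma solutes, and a fivefold excess can hide cationics entirely. Separately, cationics are known to inflate cobalt thiocyanate readings of nonionics.

A vaccine's known formulation can be matched in its reference, but the marina's is unknown, so separation is the better remedy. C18 mainly collects anionics and carbon mainly cationics, and merging throws that advantage away. Elute each into its own vial with 8 mL of acetonitrile, dry, and redissolve in about 4 mL of water. Run all three assays on each extract, and only then add the amounts. Before trusting a negative, check that a cationic spike is recovered from both extracts.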